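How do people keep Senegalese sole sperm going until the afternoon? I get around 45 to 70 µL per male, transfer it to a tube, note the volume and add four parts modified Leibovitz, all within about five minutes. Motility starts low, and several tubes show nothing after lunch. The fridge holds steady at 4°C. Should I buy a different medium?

Remove those five minutes first. Urine is practically unavoidable when stripping sole, and it apparently sets the sperm swimming while you transfer and measure. Adding medium afterwards cannot undo that loss.

Start with 180 µL of your extender sitting at the syringe tip. Pull each emerging drop into it, even with urine present, and mix gently. Work out the milt volume by subtraction, then complete your four-to-one ratio and refrigerate. Expect some decline within six hours anyway, so use samples early and recheck their motility beforehand.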